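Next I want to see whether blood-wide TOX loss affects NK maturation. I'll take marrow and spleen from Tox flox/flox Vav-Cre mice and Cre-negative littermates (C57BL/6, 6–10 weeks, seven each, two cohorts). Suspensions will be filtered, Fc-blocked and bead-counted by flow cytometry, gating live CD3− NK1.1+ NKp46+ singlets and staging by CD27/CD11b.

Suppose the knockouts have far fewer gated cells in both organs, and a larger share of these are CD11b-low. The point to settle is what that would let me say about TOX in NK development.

Vav-Cre deletes from haematopoietic stem cells onward, so NK cells and their precursors all lack TOX. The gate excludes T and NKT cells, and requiring both NK1.1 and NKp46 leaves mainly conventional NK cells, plus some ILC1s, which are mostly CD11b-low.

Could those other cells be producing the phenotype? They can only add to the count, so they cannot explain far fewer gated cells or the loss of CD11b-high ones. To drive the shift in proportions, they would have to persist while NK cells vanished. They are a small minority in normal spleen, though more prominent in marrow, and their own development also depends on TOX, so selective sparing is unlikely.

I could therefore say that TOX is required in the haematopoietic system for normal NK numbers and maturation. Fewer cells with a smaller CD11b-high share means that the mature compartment is hit hardest, and I will report bead counts for each stage to show this. Because deletion is early and blood-wide, the conclusion leaves open when TOX acts and whether it acts within NK cells themselves.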